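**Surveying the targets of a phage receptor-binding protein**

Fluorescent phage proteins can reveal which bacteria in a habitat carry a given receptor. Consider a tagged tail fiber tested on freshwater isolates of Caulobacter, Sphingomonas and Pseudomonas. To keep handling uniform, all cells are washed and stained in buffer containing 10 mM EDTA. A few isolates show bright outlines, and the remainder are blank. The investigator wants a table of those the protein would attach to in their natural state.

Uniform handling does not affect all envelopes uniformly. By removing divalent cations, EDTA sheds lipopolysaccharide and loosens many S-layers, both of which can serve as phage receptors. A blank isolate may have lost its receptor in the discarded wash, and must be tabulated as unresolved.

The essential step is to prepare two aliquots of every isolate, one of which never meets EDTA. Unlikely hosts need this too, because an expected negative is seldom questioned. Keep probe concentration, incubation time and exposure equal, include the tag alone as a control, and use phase contrast to exclude fluorescent debris.

Build the table from the untreated aliquots. An isolate that loses its signal in EDTA is a binder, whereas one that gains signal probably has sites that are normally covered. An isolate that is blank both ways shows no detectable binding.

The effect cannot be predicted for a new protein, and signal loss does not identify the receptor. To investigate, pretreat cells with EDTA, wash, restore cations and then stain. Recovery points toward a cation requirement, while continued darkness favors ligand loss.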